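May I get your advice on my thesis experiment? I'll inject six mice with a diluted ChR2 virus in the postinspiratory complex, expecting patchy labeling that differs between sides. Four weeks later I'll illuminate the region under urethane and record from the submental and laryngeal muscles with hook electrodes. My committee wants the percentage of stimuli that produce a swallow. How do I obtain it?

The usual tally of bursts on both electrodes can overcount here, because weak, patchy expression can yield a reversed imitation of swallowing. Use pulses ranging from 40 to 200 ms, and inspect peak order and burst duration. In a swallow, the submental peak leads, and the burst outlasts short pulses without stretching for long ones. In the imitation, the laryngeal peak leads and longer light gives longer bursts. Give your committee verified swallows as a percentage of all stimuli, with the reversed, stretching responses listed separately as ambiguous.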